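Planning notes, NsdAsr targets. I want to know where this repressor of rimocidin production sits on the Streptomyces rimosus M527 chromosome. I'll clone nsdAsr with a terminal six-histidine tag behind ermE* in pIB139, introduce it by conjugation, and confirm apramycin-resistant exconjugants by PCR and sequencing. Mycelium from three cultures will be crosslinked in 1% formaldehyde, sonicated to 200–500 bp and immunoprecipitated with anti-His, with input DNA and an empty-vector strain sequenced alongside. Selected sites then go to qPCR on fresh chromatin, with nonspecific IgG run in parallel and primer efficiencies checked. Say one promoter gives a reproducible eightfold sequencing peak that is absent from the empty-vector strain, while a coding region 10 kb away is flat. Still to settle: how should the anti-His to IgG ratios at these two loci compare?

The anti-His to IgG ratio should be well above 1 at the promoter and close to 1 at the coding region. Several-fold enrichment is a reasonable rough expectation, though it need not be exactly eightfold, because sequencing and qPCR use different backgrounds for comparison.

Anti-His recovers DNA crosslinked to tagged NsdAsr, whereas IgG recovers only what sticks nonspecifically. The peak is reproducible and missing from the empty-vector strain, which argues against antibody cross-reaction or an intrinsically sticky locus. With 200–500 bp fragments, a region 10 kb away is at least twenty fragment lengths from the site and will not be carried down with it. If anti-His gives somewhat more general background than IgG, both ratios will rise, but the promoter will remain clearly higher.

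Could the tag alter the protein's level or binding enough to matter? For this comparison, no. The sequencing and qPCR use the same tagged protein from the same construct, so any tag effect is already reflected in the peak being retested. It would have to differ between chromatin preparations to change the prediction, and there is no reason to expect that under matched growth conditions.

I'll harvest at the same growth stage, center the promoter amplicon on the peak summit, and calculate each ratio as 2^(Ct IgG − Ct anti-His), adjusted for primer efficiency. An eightfold ratio would appear as about three cycles at the promoter, against little or no gap at the coding region.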